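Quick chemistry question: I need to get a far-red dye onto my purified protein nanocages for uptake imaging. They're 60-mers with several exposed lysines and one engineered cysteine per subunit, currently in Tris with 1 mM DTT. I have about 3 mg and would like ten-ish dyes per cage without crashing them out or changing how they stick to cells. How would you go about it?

I'd label the cysteines with a limiting amount of Alexa Fluor 647 maleimide. That gives a defined site and preserves the lysines, and the sulfonated dye is much less sticky than plain Cy5. Ten dyes per cage means labelling just one subunit in six.

Remove the DTT immediately beforehand, since it consumes maleimide. Pass the protein through two successive desalting columns into degassed 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.0 to 7.2, keeping any extra salt or glycerol your cages need. Aim for 1 to 2 mg/mL.

Try three 100 µg pilots at 0.15, 0.25 and 0.4 dyes per subunit. For a 25 kDa subunit, each contains 4 nmol of protein and needs 0.6, 1 or 1.6 nmol of dye. Add it from a fresh stock in dry DMSO while mixing, keeping DMSO below 2%, and leave for one to two hours at room temperature in the dark. Quench with 1 mM DTT, remove free dye, and scale up the best ratio, holding back some unlabelled protein. If the remaining thiols crosslink the cages, cap them with iodoacetamide after labelling.

Clean up the main batch by size exclusion, for example on Superose 6, which also shows whether the cages are intact. Calculate dye concentration from A650 using the supplier's extinction coefficient, and subtract 3% of A650 from A280 before calculating protein. Multiply dyes per subunit by 60. Check size by DLS, and scan an SDS gel for fluorescence to catch free dye.

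If the cysteine is inaccessible or reserved for something else, use the NHS ester in bicarbonate at pH 8.3, without Tris or DTT, starting around 0.5 dyes per subunit. To check cell binding, compare cages carrying roughly five and ten dyes. Similar uptake after correcting for measured brightness is good evidence that the label isn't driving it.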